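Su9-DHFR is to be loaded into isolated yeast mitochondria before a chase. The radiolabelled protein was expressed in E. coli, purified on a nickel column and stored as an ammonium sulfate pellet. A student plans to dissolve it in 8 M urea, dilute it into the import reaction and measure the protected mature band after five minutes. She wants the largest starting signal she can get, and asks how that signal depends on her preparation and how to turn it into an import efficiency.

The mature band arises from molecules that stay soluble, reach the import machinery, unfold and cross the membranes. Its signal is S = P × f × m, where P is the precursor signal added, f is the fraction imported, and m is the fraction of label retained after presequence cleavage.

Urea can affect f in two ways. It raises it by unfolding DHFR beforehand. It can also lower it when a precursor with a strong presequence comes from reticulocyte lysate, probably because precipitation and denaturation remove the targeting factors acquired there. This protein was purified from bacteria and has never been in that lysate. It has no such factors to lose, so the student's usual preparation is appropriate.

1. Dissolve the pellet in buffered 8 M urea, spin out insoluble material and save a measured portion as the input standard.

2. Warm about 50 µg of mitochondria per sample for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Prepare a matching sample without membrane potential.

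3. Add the precursor last, diluting it about fiftyfold or more so that little urea reaches the mitochondria. Mix immediately, since the protein can refold or aggregate once diluted.

4. After five minutes, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

5. Treat with 100 µg/ml proteinase K for 30 minutes on ice. Inhibit the protease, collect the mitochondria and run them on a gel beside the standard.

6. Obtain S by subtracting the control signal from the mature band, which allows for external DHFR that refolded and resisted digestion. Scale the standard to the full input to obtain P.

Rearranging gives f = S/(P × m). With a methionine label, m is the number of methionines in the mature protein divided by the number in the precursor. For maximal loading, she should titrate precursor and mitochondria at constant final urea concentration until S plateaus, then proceed with the chase.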